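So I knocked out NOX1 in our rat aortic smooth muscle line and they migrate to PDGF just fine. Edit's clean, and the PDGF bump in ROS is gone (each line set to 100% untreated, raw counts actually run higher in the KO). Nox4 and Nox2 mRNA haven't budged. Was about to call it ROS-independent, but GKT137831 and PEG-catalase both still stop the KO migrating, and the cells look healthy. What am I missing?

Your normalization is probably hiding the answer. The KO has lost the PDGF bump, but another oxidase may be holding its baseline high enough for migration, which fits the PEG-catalase result. I wouldn't call it ROS-independent.

First replot blank-subtracted signal per cell, with both lines on the same plate and gain, and check that catalase removes the excess. If untreated KO matches or exceeds stimulated wild type, that supports this explanation. Then consider these causes, likeliest first:

- Nox4 may be supplying more peroxide despite unchanged mRNA, because output also depends on its protein level and partners. Blot for p22phox, which Nox1 to Nox4 share, and Poldip2. Such compensation varies between cell types and is uncertain in smooth muscle, so test it by knocking Nox4 down transiently with two siRNAs in both lines. ROS and migration should both fall in the KO. If they don't, try Nox2.
- Peroxide may come from mitochondria or be cleared more slowly. If neither knockdown does anything, try mitochondria-targeted catalase and compare clearance of added peroxide. GKT137831 can't identify the source, because it has off-target and assay-interfering effects.
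- The high baseline may be a clonal quirk or an adaptation. Compare a second clone, NOX1 re-expression and acute Nox1 knockdown in parental cells, alone and with Nox4 knockdown. If only the combination blocks migration, the two are redundant even without editing.

If the excess disappears per cell, ordinary basal peroxide could still be permissive. Either way, include inactivated PEG-catalase and vehicle controls, and try restoring migration after Nox4 knockdown with a low glucose oxidase titration. For now, you can say that these cells migrate without NOX1 or a detectable PDGF-induced ROS rise, but appear to need peroxide.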